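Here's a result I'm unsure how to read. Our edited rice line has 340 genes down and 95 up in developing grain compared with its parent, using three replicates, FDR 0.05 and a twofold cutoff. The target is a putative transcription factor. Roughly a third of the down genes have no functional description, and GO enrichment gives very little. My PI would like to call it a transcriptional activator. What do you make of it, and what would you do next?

Assuming the edit is a loss of function, your result is consistent with an activator, but it doesn't establish one. RNA-seq mixes direct targets with downstream effects, and losing a repressor can also lower many genes indirectly. For now, I'd write that the gene "is required for normal expression of a set of genes in developing grain."

The alternative I'd check first is delayed development, because many genes switch on sharply during grain filling and a lag of a day or two could produce this skew. Compare your 340 genes with a public grain time course, such as RiceXPro. If most normally rise at your sampling stage, particularly alongside storage protein and starch genes, sample again at about 5, 10 and 15 days after flowering. Tissue culture variation or off-target edits could also contribute, so include a second independent allele and a wild-type segregant, or complement the line if no other allele exists. Check too that the skew survives dropping the twofold cutoff.

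Some annotations list ribosomal DNA segments as genes, and these can drop together when one group has less residual rRNA. Your rice reference may not be affected, but a quick BLAST of the undescribed genes against nuclear and organellar rRNAs will check your list. If you get strong matches, compare rRNA fractions across libraries, rerun without the rDNA models and report the up and down counts both ways.

The thin GO result alone doesn't worry me, since grain-specific rice genes are often poorly annotated. Use only genes expressed in your samples as background, and try MapMan categories or coexpression. More usefully, test whether the family's binding motif is enriched within 1 kb upstream of the down genes, compared with unchanged genes of similar expression. Enrichment in the down set alone would support activation and give you candidate targets.

At the bench, I'd start with a dual-luciferase assay in rice protoplasts on three to five of those promoters, with empty effector and mutated motif controls. A GAL4 fusion tested alongside will show whether the protein can activate transcription when tethered to DNA. A negative result could mean that it needs a grain-specific partner. Then test binding by EMSA or DAP-seq, or preferably by ChIP-qPCR in grain if you have an antibody or tagged line. Binding, motif-dependent activation and reduced expression in two alleles would justify your PI's wording.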